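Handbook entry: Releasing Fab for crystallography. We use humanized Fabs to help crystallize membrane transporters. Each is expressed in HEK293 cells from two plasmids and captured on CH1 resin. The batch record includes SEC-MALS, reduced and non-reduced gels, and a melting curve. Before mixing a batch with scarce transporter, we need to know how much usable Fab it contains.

1. Treat chain pairing as unmeasured. Some Fd (VH-CH1) chains escape the chaperone BiP and are secreted as disulfide-linked homodimers. These bind CH1 resin, weigh about 50 kDa, reduce to 25 kDa and melt like Fab, so they pass every recorded check.
2. Run non-reduced intact LC-MS, because exact mass reveals pairing. Look for Fd–light, Fd–Fd and light–light, subtracting 2 Da per disulfide from the summed chain masses and allowing for modifications.
3. Express Fd alone and purify it identically. Abundant dimer shows susceptibility, though not batch contamination. The behavior is known in CHO cells, and its rate in HEK293 is not established.
4. Measure the calibrated molar Fd:light ratio, R, after reduction. If only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). Discount that share, because it is not expected to bind transporter.
5. If dimer appears, increase the light-chain plasmid to favor correct pairing. Recheck intact mass and binding before release.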